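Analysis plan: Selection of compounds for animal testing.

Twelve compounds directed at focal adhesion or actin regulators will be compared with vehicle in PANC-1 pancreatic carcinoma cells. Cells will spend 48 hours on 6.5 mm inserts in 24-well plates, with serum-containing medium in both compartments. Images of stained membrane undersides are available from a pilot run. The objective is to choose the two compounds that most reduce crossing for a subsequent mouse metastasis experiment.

Compounds will be ranked on all cells found beyond the membrane, including those in the lower well. Drugs of these classes can loosen cells that have already crossed, so ranking on underside staining could advance a compound that merely causes shedding. The pilot images will be treated as measuring retention only.

Serum will be matched across arms. After gentle insert removal, viable floating cells will be counted from pelleted lower medium. Floors will receive 70% ethanol fixation and two gentle PBS washes before about eight random fields are scored at 100×.

With field area a in cm², we will calculate:

U = mean underside count × 0.33/a

D = (mean floor count × 1.9/a) + floating cells

The primary endpoint will be U + D relative to vehicle, with both components tabulated. A compound that lowers U without lowering the sum will not advance as a crossing inhibitor.

Because killing or growth arrest also reduces totals, finalists will undergo viability testing and a repeat under nontoxic, division-arresting mitomycin C. Wound closure will assess motility. These counts alone will support no claim about metastasis.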